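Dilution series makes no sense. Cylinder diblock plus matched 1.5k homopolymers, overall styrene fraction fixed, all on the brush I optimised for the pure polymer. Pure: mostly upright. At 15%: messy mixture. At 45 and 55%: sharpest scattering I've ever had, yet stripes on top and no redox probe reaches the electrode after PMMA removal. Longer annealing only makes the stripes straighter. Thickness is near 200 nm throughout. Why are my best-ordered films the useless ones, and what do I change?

Your best films are almost certainly well-ordered cylinders lying flat, leaving continuous polystyrene between the probe and the electrode. Short homopolymers speed up ordering, but at high loading they can lay cylinders down on a brush that is neutral for the pure diblock. The probable reason is that chain ends favour a hard wall, so short chains gather at the substrate. Flat cylinders let the PS matrix and its homopolymer cover a styrene-rich brush, which outweighs shutting out the scarcer PMMA. At 15% there is too little homopolymer to help ordering. Longer annealing just perfects the wrong orientation.

I'd change things in this order:

1. Reoptimise the brush at 45% loading. Try styrene fractions 5 and 10 points either side of the present one, lower first, with a pure diblock control.

2. Include films of 50 to 80 nm, though thinning alone is unlikely to help while the brush favours flat cylinders. If only the thin ones stand up, or none do on any brush, suspect the free surface.

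3. In that case, try short anneals at 220 to 240 °C, where PS and PMMA surface energies are closer, watching for thickness loss as oligomers evaporate. A neutral top coat is the next step.

Screen for dots from above, then confirm with GISAXS and the redox probe, since dots don't prove through-pores. Before electrochemistry, clear the brush from the pore bottoms with a brief oxygen etch and prewet with ethanol, or good films may read as blocked.

If you need working electrodes soon, use the pure diblock, as thin as your experiment allows, since even 15% already costs you orientation.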